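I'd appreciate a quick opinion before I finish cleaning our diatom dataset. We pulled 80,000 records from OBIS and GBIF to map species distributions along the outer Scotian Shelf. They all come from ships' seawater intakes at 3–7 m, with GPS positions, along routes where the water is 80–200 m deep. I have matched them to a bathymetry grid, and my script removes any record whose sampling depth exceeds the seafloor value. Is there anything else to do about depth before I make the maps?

Your script is fine as it stands. That rule can discard around half of the depth-bearing records in mixed shelf compilations, far more than a broad contour check does, which is why the two are then reported separately. The suspected cause is sampling on the seabed, where slight errors cross the threshold.

Your intakes were at least 70 m clear of the bottom, so that cause is absent, and any failure probably reflects faulty metadata. Rejection rates are inconsistent across collections, so glance at the number removed, and then make your maps.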